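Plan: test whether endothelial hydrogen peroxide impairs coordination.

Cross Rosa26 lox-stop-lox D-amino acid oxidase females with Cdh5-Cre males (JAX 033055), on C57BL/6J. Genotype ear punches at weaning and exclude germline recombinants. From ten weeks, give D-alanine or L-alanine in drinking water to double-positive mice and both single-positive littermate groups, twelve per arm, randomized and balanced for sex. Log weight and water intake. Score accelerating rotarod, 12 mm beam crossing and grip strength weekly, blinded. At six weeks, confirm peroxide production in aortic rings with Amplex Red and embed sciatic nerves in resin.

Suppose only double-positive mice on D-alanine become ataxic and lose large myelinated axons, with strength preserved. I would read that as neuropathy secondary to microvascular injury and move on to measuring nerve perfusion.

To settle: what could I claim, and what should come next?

I first want to know what separates the affected mice from every control. D-alanine could have effects of its own, and native D-amino acid oxidase will metabolize some of it, but the single-positive littermates share both exposures. Double-positive mice on L-alanine cover Cre toxicity and transgene burden, while the weight and water logs should reveal dehydration. The result would therefore implicate the activated enzyme, wherever it is expressed.

That location is less secure. Removing the stop cassette is permanent, so even brief Cre activity during development leaves a cell's descendants expressing the oxidase from Rosa26. A Cdh5 transgene need not be perfectly confined to endothelium. Ear punches can exclude germline recombination, but would miss recombination in a restricted neuronal population. Likewise, aortic rings show that vessels make peroxide without showing that other tissues do not. None of the controls separates these sources, because all would depend on the same genotype and substrate.

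The phenotype makes this more than a formal worry. Ataxia with large axon loss and preserved strength points toward proprioceptive neurons in the dorsal root ganglia. These ganglia have permeable capillaries, so any neurons expressing the enzyme would receive ample D-alanine and could poison themselves. Vascular injury there could also produce a sensory syndrome, and sciatic sections would not reliably distinguish the two. Even reduced perfusion would be ambiguous, since it could accompany or follow neuronal damage.

I would claim only that oxidase activation in Cre-recombined cells causes a predominantly sensory neuropathy. Before measuring perfusion, I would map oxidase expression in dorsal root ganglia and nerve with neuronal, glial and endothelial markers, using untreated double-positive mice whose neurons are still intact. I would then require the phenotype to recur with an independent endothelial driver, ideally induced in adulthood and shown to spare those neurons. I cannot be sure that neuronal expression is responsible, but I am confident the risk is too substantial to call this microvascular injury yet.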